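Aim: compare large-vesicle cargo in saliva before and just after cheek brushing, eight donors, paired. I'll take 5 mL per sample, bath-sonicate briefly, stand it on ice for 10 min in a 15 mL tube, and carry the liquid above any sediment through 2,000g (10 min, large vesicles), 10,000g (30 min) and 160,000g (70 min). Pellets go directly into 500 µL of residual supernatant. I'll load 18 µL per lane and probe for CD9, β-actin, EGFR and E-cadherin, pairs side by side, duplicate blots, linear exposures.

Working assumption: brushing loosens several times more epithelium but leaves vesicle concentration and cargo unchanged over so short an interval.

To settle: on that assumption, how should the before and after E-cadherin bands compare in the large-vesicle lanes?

Expected result: the E-cadherin band should be clearly stronger after brushing, possibly severalfold, even with vesicles unchanged. The extra signal would come from epithelial cells and their fragments in the 2,000g pellet.

Reasons: the only step that removes cells before that spin is the 10 min stand, so the question is whether they can settle in that time. A 5 mL sample in a 15 mL tube is roughly 4 cm deep. Flat buccal cells sink at very roughly a millimetre a minute in watery liquid, and more slowly in cold, viscous saliva. Large clumps will drop out, but most single cells will stay suspended, and 2,000g will then pellet essentially all of them. Brief bath sonication won't remove them, and may disperse clumps or make fragments that also pellet.

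These cells carry E-cadherin, and each has vastly more membrane than a vesicle, so modest carryover can dominate the lane. Pairing doesn't cancel this, because brushing raises the cell load in only one member of each pair. Equal resuspension and loading volumes pass that difference straight to the blot. EGFR, β-actin and probably CD9 should rise too, so normalising to actin won't recover vesicle cargo.

Changes: spin fresh saliva at 300g for 10 min before any sonication, diluting all samples equally in PBS to reduce viscosity. Transfer the supernatant well clear of the pellet and repeat, then spin at 2,000g. Inspect a little of each resuspended large-vesicle pellet by microscopy with a nuclear stain, and run the 300g pellet alongside as the cell reference.

Interpretation: with cells and large debris removed, the before and after bands should be similar if the assumption holds. With the current protocol, a stronger band after brushing cannot be read as a change in vesicle cargo.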